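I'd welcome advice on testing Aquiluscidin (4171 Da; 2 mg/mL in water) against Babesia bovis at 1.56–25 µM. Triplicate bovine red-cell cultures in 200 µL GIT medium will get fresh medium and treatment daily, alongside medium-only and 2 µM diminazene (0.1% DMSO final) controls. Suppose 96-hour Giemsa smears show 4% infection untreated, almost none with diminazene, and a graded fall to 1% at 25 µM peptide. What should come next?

Let's start with what this assay assumes. It suits small drugs that arrive in little solvent and leave red cells intact, so we should check both points for our peptide.

Our stock is about 480 µM, so 25 µM takes 10.4 µL per well, or about 5% water. That lowers osmolality from roughly 290 to 275 mOsm/kg, far from lysing bovine red cells, and daily replacement prevents accumulation. Neither that nor 5% fewer nutrients plausibly explains a 75% fall. The 0.1% DMSO is ordinarily tolerated and is absent from the peptide wells.

A cationic, membrane-active peptide could damage the host cells, though. However, bovine red cells have a fairly resistant, sphingomyelin-rich outer surface, and we are scoring a percentage, which modest indiscriminate lysis would barely change. Damage sufficient to explain this result would probably show as red supernatants and ghosts.

We can therefore read this as real, dose-dependent inhibition and move on to potency and selectivity. Let's fit the IC50, measure bovine red-cell haemolysis and mammalian-cell toxicity over matching exposures, and then wash treated cultures and subculture them with fresh red cells without peptide. With 1% infection remaining, we should expect regrowth, and its pace will show whether the survivors are lastingly impaired.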